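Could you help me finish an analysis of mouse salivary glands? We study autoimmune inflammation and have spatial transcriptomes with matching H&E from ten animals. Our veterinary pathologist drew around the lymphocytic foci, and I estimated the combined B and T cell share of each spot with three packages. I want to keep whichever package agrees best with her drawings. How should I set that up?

Agreement could reward the wrong package, because any focus she overlooked counts against those that detect it. Verify the disagreements first.

1. Gather every package's strongest calls outside the drawings, including glands with nothing drawn.
2. Mix in as many random spots, plus spots from drawn foci.
3. Have a different pathologist score shuffled, spot-sized images from 1 to 3 for infiltration, knowing neither source nor prediction.
4. Compare the groups. Calls scoring above random spots and like drawn foci point to missed lesions.

Trust your ranking only if it survives both correcting reviewed spots and excluding disputed ones.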